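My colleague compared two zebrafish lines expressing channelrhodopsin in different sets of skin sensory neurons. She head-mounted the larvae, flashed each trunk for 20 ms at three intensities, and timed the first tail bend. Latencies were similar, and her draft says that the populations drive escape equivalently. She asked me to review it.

Varying flash brightness is the usual first choice, but every abrupt onset synchronizes firing and may mask differences. Before claiming equivalence, she should also raise the light linearly over, say, 15 s, identically for both lines. Give each larva at least seven ramps, counterbalanced with flashes, and censor nonresponses at the cutoff. Compare per-larva median latency and SD/mean, since one line may be far less consistent. This approach rests on limited mouse work, so pilot it in fish alongside opsin-negative siblings.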